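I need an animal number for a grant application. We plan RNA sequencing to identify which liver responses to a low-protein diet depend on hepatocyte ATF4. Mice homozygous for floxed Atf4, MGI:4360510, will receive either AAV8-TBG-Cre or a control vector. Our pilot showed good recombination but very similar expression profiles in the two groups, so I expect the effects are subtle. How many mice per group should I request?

Hold off on the power calculation, because your control mice probably lack ATF4 too. The cassette in MGI:4360510 is reported to destroy the first splice donor, making homozygotes null before Cre arrives. If so, no sample size will reveal an effect of deletion. That finding comes from a single colony, with protein examined only in ganglia, so test liver yourself.

Breed wild-type and homozygous littermates from heterozygotes, omit Cre, and feed both the inducing diet. Verify the stimulus with an upstream marker such as eIF2α phosphorylation. Blot for ATF4 and divide the homozygote signal by the wild-type signal, each corrected for background and loading. You need a clear wild-type band to interpret this. Meanwhile, sequence the insertion junctions and check splicing by RT-PCR.

A ratio close to zero means rewriting the aim around a validated allele or hepatocyte-targeted knockdown. A middling ratio means adding wild-type groups. A ratio close to one, with normal mice and protein loss after Cre, supports your design. Then calculate numbers from the variability in the model you will actually use.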